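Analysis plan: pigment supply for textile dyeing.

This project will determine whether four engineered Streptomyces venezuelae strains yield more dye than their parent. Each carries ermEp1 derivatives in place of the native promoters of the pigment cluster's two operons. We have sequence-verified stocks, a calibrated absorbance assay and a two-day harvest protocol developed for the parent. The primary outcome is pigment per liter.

The obvious analysis compares day-two titers, but constitutive replacements can postpone production and extend it by days. Any delay in this host is unknown and will be measured. We will record pigment and dry biomass in triplicate every 12 h, more often between 12 and 30 h, for at least 96 h and until titers plateau. Strains will be compared at their individual maxima, with onset bracketed by the last negative and first positive samples. Parallel reporter cultures will establish promoter timing, strength and balance between operons separately, since strength alone does not predict yield.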